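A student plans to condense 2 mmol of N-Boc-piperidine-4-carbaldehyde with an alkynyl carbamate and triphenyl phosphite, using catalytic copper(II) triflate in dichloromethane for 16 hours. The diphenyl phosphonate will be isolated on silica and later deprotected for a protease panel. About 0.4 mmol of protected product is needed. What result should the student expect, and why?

Model answer: An acid-labile group is masking nitrogen in an aldehyde exposed to a Lewis acid. Such an arrangement can fail if partial unmasking lets the molecule close on itself. This is possibly what happens to doubly Boc-protected 5-aminopentanal, whose mono-Boc form cyclises. It gives 5% or less, so lysine analogues are made from 5-azidopentanal, at about 60–70%.

This substrate, however, is a piperidine. Its protected nitrogen has no hydrogen and is already held in a ring, across from the carbon bearing the aldehyde. More decisively, Boc-protected piperidine side chains are known to be workable in this condensation, giving roughly 30–50% as diphenyl esters.

The student should therefore expect about 0.6–1.0 mmol, an approximate range that covers the need. The Boc aldehyde should be condensed as planned, and the product purified and deprotected in the ordinary way.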